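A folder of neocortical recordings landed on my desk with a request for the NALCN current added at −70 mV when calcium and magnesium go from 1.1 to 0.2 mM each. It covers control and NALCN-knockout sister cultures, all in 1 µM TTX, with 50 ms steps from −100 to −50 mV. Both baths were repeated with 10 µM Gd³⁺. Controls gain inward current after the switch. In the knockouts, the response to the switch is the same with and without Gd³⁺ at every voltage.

Before using the ordinary subtraction at rest, I should think about when it misleads. In neocortical neurons, lowering divalents can recruit a voltage-dependent outward current that gadolinium blocks along with NALCN. The two then partly cancel near −70 mV, and the fallback is to measure at −100 mV and multiply by 0.7.

The knockouts settle that here. With NALCN gone, a separate opposing current should stand exposed as an outward, Gd³⁺-sensitive response, especially around −60 to −50 mV. These sister cultures have no Gd³⁺-sensitive response anywhere in the range. There is nothing to correct for, and the same observation supports assigning the control response to NALCN.

So I'll do the usual analysis.

1. I'll apply our normal seal and access criteria and use traces without leak subtraction, since leak is the signal. TTX has already dealt with sodium window current.
2. For every control cell, I'll average the final 5 ms of the −70 mV sweep in each of the four conditions.
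3. I'll subtract the current in normal divalents from that in low divalents to get the total response.
4. I'll make the same subtraction for the gadolinium pair, which gives the part that survives block.
5. I'll take the second difference from the first: ΔI = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. A negative number means added inward current.
6. I'll show the individual values, their mean and its confidence interval, with the knockouts processed identically alongside.

Extrapolating from −100 mV would only introduce an assumption that NALCN's conductance stays constant with voltage, which it may not. I have a usable measurement at the very potential they asked about, and that is what I'll report.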